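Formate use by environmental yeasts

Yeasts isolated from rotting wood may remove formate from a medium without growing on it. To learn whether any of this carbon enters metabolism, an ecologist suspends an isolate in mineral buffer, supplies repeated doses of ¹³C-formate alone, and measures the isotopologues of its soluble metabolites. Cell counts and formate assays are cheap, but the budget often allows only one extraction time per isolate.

Place that extraction at about 24 hours, while the suspension is still consuming formate. To confirm activity, assay the medium at each dose, every 5 to 12 hours, and calculate

q = (C₀ − C)/(Δt × X),

where C₀ is the concentration just after the preceding dose, C the current concentration, Δt the interval and X the cell density. Extract early if q falls steeply. Measure labelling against a parallel suspension given unlabelled formate.

Prolonging the incubation to strengthen a weak signal is unreliable, because soluble pools keep no permanent record of assimilation. Formate provides little energy, and cells dependent on it are thought to starve even when refed. Unlabelled material from existing biomass then dilutes the pools. A three-day endpoint can consequently make an assimilating isolate appear merely to oxidise formate.

The recommended time has narrow support, drawn from Komagataella phaffii. Check it on one representative isolate at 2, 24 and 72 hours before surveying the rest. The decline need not occur in protein-bound amino acids, during growth, or with a second energy source.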